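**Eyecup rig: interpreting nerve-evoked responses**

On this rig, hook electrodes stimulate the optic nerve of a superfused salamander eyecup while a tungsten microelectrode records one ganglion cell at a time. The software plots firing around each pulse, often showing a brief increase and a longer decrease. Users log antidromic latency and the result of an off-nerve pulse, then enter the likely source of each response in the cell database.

1. Retest the same cell in 100 µM meclofenamic acid before entering "coupled". Brief excitation can outlast gap-junction blockade and may partly reflect excitability changed by stimulation.
2. Score each phase separately. Loss of the later decrease shows that the drug reached the tissue and acted.
3. Log a surviving increase as "unlikely to be coupling alone". An intrinsic cause stays unproven because partial block, excitatory synapses and efferents remain possible.
4. Without drug data, enter "mechanism unknown". Absent antidromic spikes and ineffective off-nerve pulses cannot establish a circuit origin.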